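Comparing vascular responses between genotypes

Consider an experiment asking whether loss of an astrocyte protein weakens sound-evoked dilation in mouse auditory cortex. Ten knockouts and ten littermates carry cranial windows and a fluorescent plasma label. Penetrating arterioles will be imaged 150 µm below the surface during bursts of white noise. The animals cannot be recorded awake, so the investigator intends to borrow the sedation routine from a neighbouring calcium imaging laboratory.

Arterioles can stop responding while wide-field neuronal signals still look normal. Chlorprothixene, common in calcium imaging, can do this, hiding genotype differences by nearly abolishing dilation in controls. Omit it, even as premedication, and maintain both groups on about 1% isoflurane. This preserves or enhances dilation, whereas blunting is reported above roughly 1.5%. The response comes late, so choose the peak window from anaesthetised pilots, then calculate 100 × (peak − baseline) / baseline from trial averages. Evidence is limited and mixed across laboratories, so confirm that littermate responses clearly exceed silent-trial fluctuations.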